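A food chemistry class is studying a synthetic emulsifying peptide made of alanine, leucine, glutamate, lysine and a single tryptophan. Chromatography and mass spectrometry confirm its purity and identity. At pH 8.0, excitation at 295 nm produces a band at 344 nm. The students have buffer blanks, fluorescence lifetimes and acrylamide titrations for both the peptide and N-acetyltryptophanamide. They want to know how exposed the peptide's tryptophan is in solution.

A hasty reading of such a band can label a buried tryptophan as exposed when some of the light comes from another residue. These questions examine whether that could happen here.

**Question 1. When does a band near 344 nm mislead?**

It can mislead when the sample contains tyrosinate, which absorbs at 295 nm and emits at 340-345 nm. Some protein tyrosines have a pKa of 7-8, leaving them at least half ionized at pH 8. Their light survives blank subtraction and can hide within one smooth band. For such samples, you first measure a variant lacking tryptophan. If it emits, you place 7-azatryptophan at the site and excite it selectively at 310 nm.

**Question 2. Does this peptide need those measures?**

It does not. Its five kinds of residue include no tyrosine, so tyrosinate cannot form at any pH. Tryptophan is its only aromatic residue, and its purity has been checked. The class can assign the band to tryptophan and analyse the data already collected.

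**Question 3. How should the class determine exposure?**

First, subtract the matching blanks and correct the spectra for detector response. Compare the peptide's maximum with that of N-acetyltryptophanamide, which represents full exposure and peaks around 350-355 nm. A maximum at 344 nm suggests substantial but incomplete contact with water.

Next, correct the titration intensities for dilution and for light absorbed by acrylamide. Plot unquenched intensity divided by quenched intensity against acrylamide concentration, and take the initial slope, K.

Then calculate the quenching rate constant, k = K/τ₀, using each sample's lifetime without quencher. This prevents a difference in lifetime from being mistaken for a difference in access.

Finally, divide the peptide's constant by the reference value. A ratio approaching one indicates ready access, while a much smaller ratio indicates shielding. Allow for the peptide's slower diffusion, which lowers the ratio somewhat, and report it alongside the peak.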